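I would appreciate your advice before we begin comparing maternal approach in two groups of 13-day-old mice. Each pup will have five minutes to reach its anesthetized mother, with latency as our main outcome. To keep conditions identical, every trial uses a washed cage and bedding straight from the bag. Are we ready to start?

Bedding straight from the bag leaves the floor with no smell of home. Most pups may freeze there despite their mother's scent, pushing both groups toward your cutoff and concealing any difference.

Instead, stir 30 cc of the litter's own soiled bedding into 100 cc of clean corncob and cover the floor evenly. Lay a new portion after each cleaning. Support for that exact proportion is thin, so check that most untreated pups from several litters reach her. If they stay motionless, reconsider the bedding before extending the trial.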